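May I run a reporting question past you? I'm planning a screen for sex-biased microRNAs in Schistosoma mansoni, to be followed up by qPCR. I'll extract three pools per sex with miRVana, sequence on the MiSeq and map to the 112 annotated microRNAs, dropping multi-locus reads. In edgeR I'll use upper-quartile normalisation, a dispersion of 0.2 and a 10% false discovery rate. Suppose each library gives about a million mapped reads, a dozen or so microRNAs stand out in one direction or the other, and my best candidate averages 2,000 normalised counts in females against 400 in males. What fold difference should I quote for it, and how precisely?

The point estimate is 2,000 divided by 400, so fivefold higher in females, or about 2.3 on a log2 scale. The question is how much of that precision is real.

I did wonder about upper-quartile normalisation, because an error in the scaling factors would move every ratio together, and 112 microRNAs is a fairly small set to scale on. To remove a fivefold difference, though, the upper quartile would have to be displaced severalfold between the sexes, which would take a broad, one-sided change in expression. You have only a dozen or so standing out, in both directions, with most of the rest providing a stable reference. Another sensible method might move the ratio by roughly 10 to 30%, which would leave the finding intact. I'd keep your normalisation.

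Counting noise is also small at hundreds to thousands of reads per library. Most of the uncertainty comes from variation between pools. A dispersion of 0.2 corresponds to a biological coefficient of variation of about 45%. With three pools per sex, the standard error of the natural log ratio is roughly the square root of (0.2/3 + 0.2/3), or 0.37. A 95% interval therefore extends about a factor of two either side of the estimate, from roughly 2.5-fold to tenfold. That is considerably wider than any likely normalisation shift, and still well clear of one. The interval rests on the dispersion you have set, so state that value alongside it. Your planned qPCR will then sharpen the estimate.

I'd report it as “about fivefold higher in females (log2 fold change 2.3; approximate 95% interval 2.5- to 10-fold, assuming a dispersion of 0.2)”, together with its adjusted P value from edgeR. One significant figure is all the fold difference needs.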